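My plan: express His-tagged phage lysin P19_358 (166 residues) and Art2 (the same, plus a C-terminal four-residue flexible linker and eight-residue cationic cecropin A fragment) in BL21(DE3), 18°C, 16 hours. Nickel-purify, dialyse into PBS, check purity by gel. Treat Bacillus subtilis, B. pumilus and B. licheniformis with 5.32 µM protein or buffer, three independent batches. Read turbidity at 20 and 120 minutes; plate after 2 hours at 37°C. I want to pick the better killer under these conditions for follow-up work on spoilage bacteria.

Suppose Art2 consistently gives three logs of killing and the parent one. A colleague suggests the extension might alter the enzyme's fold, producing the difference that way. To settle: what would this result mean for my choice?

Three logs of killing leaves about 0.1% of cells alive and one log leaves 10%, so Art2 would leave roughly a hundredfold fewer survivors at the same molar dose. Repeated across three independent batches, that is far beyond ordinary plating error.

Could the extension be changing the fold? It could, although twelve residues at a terminus, four of them a flexible linker, would usually leave the core intact. Stronger attraction to the negatively charged Bacillus wall is a likelier explanation. The distinction would matter if I were claiming that the cecropin fragment works in a particular way, or would improve other lysins. But I am choosing between two whole proteins, prepared and tested identically. Any change in fold is part of Art2 and will come with it into the follow-up work, so the ranking holds even if my colleague is right.

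The result would mean that Art2 is the better killer of these three species under these conditions, and I would take it forward.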